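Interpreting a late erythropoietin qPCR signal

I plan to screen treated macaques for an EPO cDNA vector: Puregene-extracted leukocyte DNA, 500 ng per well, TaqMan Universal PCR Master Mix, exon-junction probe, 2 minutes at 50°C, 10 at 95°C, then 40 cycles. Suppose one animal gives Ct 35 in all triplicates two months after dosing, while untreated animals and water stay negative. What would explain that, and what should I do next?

Let's follow the template from the animal. Vector DNA reaches leukocytes, and Puregene recovers total DNA, including episomes and integrated copies. We load roughly 80,000 cells' worth, and Ct 35 suggests something like ten copies, pending a standard curve.

Could native EPO get through to the signal? Its intron interrupts the probe site, and its mRNA has no reverse transcription step to make it readable. Any leak-through should also appear in untreated animals, so we can set that aside.

Could template enter during handling? With the UNG-containing mix, the 50°C step removes earlier dU-containing amplicons, but spares plasmid or vector stock. A few stray copies would suffice, although three agreeing wells and clean negatives argue against general contamination. Contamination of this one extract remains possible, but less likely than vector in a dosed animal.

Our best reading is therefore low-level persistence of vector DNA in the leukocyte fraction. We should confirm it with a fresh bleed, extracted alongside a blank away from vector stocks, and quantify against standards in 500 ng of untreated macaque DNA. A second vector-specific amplicon would confirm identity, and later bleeds would show clearance. The signal alone establishes neither integration nor expression, so we would check serum EPO and haematocrit for activity.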